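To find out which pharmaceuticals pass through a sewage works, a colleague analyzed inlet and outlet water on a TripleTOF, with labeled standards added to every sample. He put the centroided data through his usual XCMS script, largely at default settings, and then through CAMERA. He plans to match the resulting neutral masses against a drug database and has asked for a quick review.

Adducts and fragments are often much weaker than the protonated ion, yet CAMERA needs two related ions to deduce a mass. On TripleTOF data, centWave's default intensity prefilter can delete most of these companions, so a detected drug may never enter his search. He should reprocess with `prefilter = c(0, 0)`, use retention-time groups, and keep peak-shape cutoffs lenient. The test of success is whether his labeled standards keep their companions in one group. The loss is not established for every setup, so he should check it against his original output.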